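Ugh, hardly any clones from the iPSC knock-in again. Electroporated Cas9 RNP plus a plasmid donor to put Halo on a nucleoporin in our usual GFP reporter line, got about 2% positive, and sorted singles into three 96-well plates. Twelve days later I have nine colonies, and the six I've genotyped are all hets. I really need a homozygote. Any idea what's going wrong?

Most likely it's a numbers problem. Nine colonies from 288 wells is 3% survival, and at 2% knock-in most positives should be hets, so six of six doesn't mean homozygotes are lethal.

- Fix survival first. Sort gently (100 µm nozzle) into CloneR2 or CEPT and leave the plates undisturbed for two days. Alternatively, bulk sort, let them recover, then seed about 1,000 cells per 10 cm dish and pick colonies, subcloning the winner.
- Enrich for two tagged alleles. About a week after editing, label to saturation with JF646 Halo ligand, which stays clear of your GFP. Expand the positives, re-sort the brightest 5 to 10%, and aim to genotype 50 clones.
- Raise editing with a guide cutting within about 10 bp of the insertion and a donor it can't recut. A DNA-PK inhibitor for 24 hours helps, but can cause large deletions that mimic homozygosity, so confirm copy number.

Meanwhile, genotype the last three and sequence the untagged allele in your hets. Retargeting a healthy het may be quickest, though you'll need a new guide if that allele has an indel.

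If dozens of bright clones are still all hets, suspect the tag, and try a longer linker or the other terminus.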